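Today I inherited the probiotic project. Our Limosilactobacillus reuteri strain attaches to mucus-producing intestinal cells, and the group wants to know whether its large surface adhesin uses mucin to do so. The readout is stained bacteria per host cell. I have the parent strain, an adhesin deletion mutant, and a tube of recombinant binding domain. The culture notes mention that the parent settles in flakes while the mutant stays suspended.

Most people would coat the cells with that recombinant domain and look for fewer bacteria. The flakes make me hesitate, because this adhesin may bind itself. Each mucin site I cover could become a new foothold, giving me clumps and an unchanged total. I cannot count on a buffer without zinc to stop that.

What I need most is a different, nonaggregating adhesin domain that competes for the same sites on purified mucin. I will compare it with buffer, our own domain, and a related nonbinder. Proteins go on at 6 µM for 40 minutes at room temperature, followed by a wash and an hour with bacteria at 37 °C. The mutant supplies the background.

On coded slides from three independent cultures, I will count at least ten cells per condition, recording the clumped fraction and 100 × treated mean / buffer mean. Inhibition by the substitute, with none by the nonbinder, would implicate shared ligands.

I am borrowing an unconfirmed explanation from one staphylococcal protein, so I will also see whether our immobilised domain catches the parent but not the mutant.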